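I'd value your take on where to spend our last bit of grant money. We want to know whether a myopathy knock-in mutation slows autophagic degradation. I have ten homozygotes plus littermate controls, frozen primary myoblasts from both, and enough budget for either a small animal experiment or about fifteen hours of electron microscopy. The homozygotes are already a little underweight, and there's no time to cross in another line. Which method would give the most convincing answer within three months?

Spend it on a colchicine flux experiment in the mice. Electron microscopy gives a snapshot, and extra autophagosomes could mean either faster formation or slower clearance.

- Colchicine usually raises muscle LC3-II in fed mice, but not in every lab, so check it against vehicle in a few spare wild types before committing homozygotes. Without that rise, you could miss a genotype difference. Fasting during treatment is the usual fallback, but it measures induced flux and underweight mice may not tolerate it. Don't raise the dose, since 0.6 mg/kg can be lethal.
- Split each genotype into five vehicle and five colchicine animals, balanced for sex and age. Give 0.4 mg/kg intraperitoneally on two consecutive days and harvest 24 hours later, with feeding and time of day matched.
- Because the homozygotes are underweight, dose by each day's weight, agree on stopping criteria with the vet, and start with two of them plus controls. Submit any amendment now.
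- Blot an affected muscle for LC3-II and p62, normalized to total protein, and test the genotype-by-treatment interaction. Higher baseline levels with a smaller colchicine response support impaired clearance, while low LC3-II with a small response suggests reduced formation. Check p62 mRNA too.

Five per group will only reveal a fairly large effect, so thaw the myoblasts now for inexpensive supporting evidence. Treat equally differentiated myotubes with or without 100 nM bafilomycin A1 for three hours, fed and starved, in at least three independent experiments. Make this the main approach if the mice are too frail or fed wild types show no rise, ideally adding a long-lived protein degradation assay.

At harvest, fix a sliver of each vehicle-treated muscle in glutaraldehyde. It costs almost nothing and keeps electron microscopy available when you have funding again.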